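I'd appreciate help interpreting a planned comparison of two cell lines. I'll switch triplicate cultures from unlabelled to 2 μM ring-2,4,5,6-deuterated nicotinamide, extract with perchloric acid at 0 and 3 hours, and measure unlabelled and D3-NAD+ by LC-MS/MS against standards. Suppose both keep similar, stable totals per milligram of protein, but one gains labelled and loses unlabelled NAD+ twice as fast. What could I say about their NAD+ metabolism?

The natural reading is that one line turns over NAD+ about twice as fast, with quicker synthesis from nicotinamide balancing quicker consumption.

Could deuterium itself distort those rates? Salvage and NAD+-consuming enzymes make or break the bond between nicotinamide and ribose, leaving the ring's carbon–deuterium bonds intact, so any isotope effects should be small. Redox cycling does remove the position-4 deuterium, which is why you measure D3-NAD+, but it doesn't consume the pool. Both lines also receive the same tracer, and the disappearing unlabelled NAD+ carries no deuterium at all.

Isotope effects therefore cannot plausibly explain a twofold gap. Under these conditions, the faster line maintains a similar pool with roughly double the flux and half the half-life.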